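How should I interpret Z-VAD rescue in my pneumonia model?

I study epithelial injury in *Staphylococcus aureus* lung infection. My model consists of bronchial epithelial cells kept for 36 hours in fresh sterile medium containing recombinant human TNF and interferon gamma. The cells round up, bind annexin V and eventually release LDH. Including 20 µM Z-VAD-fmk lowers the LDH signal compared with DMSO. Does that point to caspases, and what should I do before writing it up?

Yes, it points to caspases, and the ordinary confirmation will do.

There would be a competing explanation if you had live *S. aureus* inside these cells. Its protease staphopain A promotes a death that resembles apoptosis, and Z-VAD-fmk inhibits that enzyme too. Your stimulus is two recombinant cytokines in sterile medium, so the wells contain no staphylococcal enzyme. Bacterial mutants and staphopain assays would add nothing.

Here is how I would proceed.

1. Set up cells with and without cytokines, each with drug or an equal amount of DMSO. Include medium blanks, since serum contributes LDH, and fully lysed wells to check that the drug leaves the maximum signal unchanged.
2. From each cytokine reading, subtract the cytokine-free reading with the same drug treatment. Divide the corrected drug value by the corrected DMSO value, and subtract that ratio from one. This is the fraction of release prevented.
3. Run a short dose series in at least three independent experiments, and show the estimate from each.
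4. Confirm that caspases become active before the membranes fail. Live imaging with a caspase-3/7 reporter and propidium iodide gives the order in each cell, and an early blot for cleaved PARP is useful support.
5. Knock out caspase 8, or caspases 3 and 7 together, and repeat the treatment. This addresses the familiar objection that the drug can also affect host cathepsins and calpains.
6. If substantial death remains, check phosphorylated MLKL. Blocking or deleting caspase 8 during TNF treatment can divert cells that express RIPK3 into necroptosis, so incomplete rescue can understate the normal role of caspases.

With your present data, state the percentage reduction at 36 hours and say that it supports caspase involvement in cytokine-induced injury. Early activation and protection by knockout would justify the stronger term "caspase-dependent."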